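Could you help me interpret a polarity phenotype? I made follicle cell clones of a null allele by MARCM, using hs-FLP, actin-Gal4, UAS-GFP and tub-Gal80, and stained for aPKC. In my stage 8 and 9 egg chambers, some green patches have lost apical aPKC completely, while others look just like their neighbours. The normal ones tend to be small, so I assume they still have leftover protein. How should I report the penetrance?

Hold off, because the normal patches may not be mutant. From stage 6, GFP can appear in cells that still carry Gal80, probably because actin-Gal4 overwhelms it. A fully penetrant defect would then look partial. Size cannot help, since both leaks and late clones can be small. The evidence is one laboratory's unquantified observation, so check your stocks.

1. Stage every chamber and score green cells only before stage 6.
2. Count green cells at each stage in matched flies lacking FLP, with identical temperature, staining and imaging.
3. For stages 8 and 9, remake the clones using loss of ubiquitin-driven nuclear RFP as the marker.
4. Separate ovarioles gently with needles and pipette only after fixation, using 1000 µl tips. Damage can strip both the nuclear marker and aPKC from healthy-looking cells, imitating your phenotype.
5. Look for twin spots, distrust patches with residual marker or dim adjacent nurse cells, and examine identically handled ovaries that cannot form clones.

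If normal-looking mutants disappear with the new marker at the same stages, mislabelling was the likely cause. If they remain, consider leftover protein.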